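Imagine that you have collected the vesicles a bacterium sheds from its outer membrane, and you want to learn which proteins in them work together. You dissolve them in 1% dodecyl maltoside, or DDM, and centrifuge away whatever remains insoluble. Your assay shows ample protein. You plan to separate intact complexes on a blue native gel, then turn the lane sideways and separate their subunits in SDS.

Dilute that extract and concentrate it again before you load it. Add about nine volumes of cold native sample buffer containing 0.5% DDM, and spin it gently in a 100 kDa regenerated cellulose ultrafilter until you are back where you began. Only then do you recheck the protein and add your Coomassie.

Why bother, when the liquid already looks clear? Remember that you dissolved a membrane, and its lipid stayed in the supernatant. We suspect that this is why such extracts can smear. You identify partners because their spots fall directly above one another, and when every spot becomes a streak, even a plentiful complex goes unnoticed.

The pore size matters too. A DDM micelle is about 70 kDa, so this filter keeps large complexes without piling up much detergent, whereas a tighter one keeps both.

Nobody should take the lipid explanation as proven, and the evidence for washing is narrow. Run the same amount of protein with and without it, and keep the step if your own spots become sharper while the complexes stay intact.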